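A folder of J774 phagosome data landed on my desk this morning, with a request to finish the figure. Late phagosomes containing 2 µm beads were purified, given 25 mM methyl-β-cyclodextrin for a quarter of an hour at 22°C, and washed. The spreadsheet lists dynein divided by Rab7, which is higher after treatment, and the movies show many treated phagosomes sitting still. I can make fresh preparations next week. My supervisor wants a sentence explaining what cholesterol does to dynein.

Numbers like these can come about because Rab7 and dynein need not leave together. Cholesterol extraction can shed about half the Rab7 and flotillin while dynein stays on and loses its clustering. The spreadsheet would then show 1/0.5 = 2 with no added motor, and the movies would suggest motor loss where there was none. Labs have not all seen the same thing, so I need to check our own retention.

1. I will fix the denominator first, since it could reverse the conclusion. I will build an OD600 standard curve from known bead concentrations and load equal phagosome numbers after 0, 10, 20 and 30 mM treatment. Dynein, Rab7 and flotillin will each get their own plot, from bands in the linear range. Filipin will tell me whether cholesterol came out.

2. I will immunostain dynein, have the slides coded, and trace confocal intensity around at least 20 phagosomes per condition. Each trace's mean gives amount and should match the blot. Its standard deviation gives patchiness. If only the latter drops, dispersal is likely, although I cannot resolve fine clusters.

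3. I will count movers, measure their speed, and use the trap to time how long they hold more than half-maximal load, comparing stalls of equal force. Fewer movers and shorter holds at normal speed would fit poor teamwork. Dynein-coated beads will get the same treatment in case the reagent inhibits the motor itself.

4. I will disperse clusters separately with purified lipophosphoglycan, checking that cholesterol, Rab7 and dynein are preserved. Without that comparison, I cannot say whether dispersal or Rab7 loss impairs movement.

If dynein stays, attachment through its light intermediate chain is a possible but unproven explanation. My sentence will cover only brief treatment of isolated late phagosomes, because longer exposures and living cells would need new measurements.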